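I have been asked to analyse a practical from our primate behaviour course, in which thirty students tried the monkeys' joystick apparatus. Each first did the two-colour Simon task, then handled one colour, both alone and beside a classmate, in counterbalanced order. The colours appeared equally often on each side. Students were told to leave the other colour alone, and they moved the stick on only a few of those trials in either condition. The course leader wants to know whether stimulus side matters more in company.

Can I trust the solo condition as a baseline? With monkeys on this apparatus, I would hesitate. An animal that knows only two-choice trials may push its remaining response at every stimulus. It is then right on all go trials and wrong on all no-go trials, giving 50% on either side and a compatibility effect of zero by arithmetic. It needs go/no-go training first, after which an effect may appear without any partner. Labs differ on that outcome, so it takes a retest to know.

These students, however, were instructed to ignore the other colour, and the logs show that they did. Their scores are free to vary with stimulus side, so there is nothing to retrain.

I will fit the usual binomial mixed model, with compatibility, condition and their interaction as predictors and random effects for student and pair. The interaction answers the course leader's question, and I will report it with absolute accuracies. If the joint effect is larger, I will mention that a classmate can also serve as a spatial reference.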